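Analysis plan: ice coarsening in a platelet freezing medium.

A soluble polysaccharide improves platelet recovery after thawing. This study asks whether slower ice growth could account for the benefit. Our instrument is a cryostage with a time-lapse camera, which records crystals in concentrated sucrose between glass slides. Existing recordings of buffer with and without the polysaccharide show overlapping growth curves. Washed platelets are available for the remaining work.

The primary comparison will be polysaccharide plus platelets against platelets alone. The existing recordings measure intrinsic activity and would miss inhibition that emerges only with cells present.

Both cell-free groups will be rerun alongside these suspensions, with at least three independent preparations. We will use the protective additive concentration and matched platelet counts at, below and above the freezing density. Each sample will be brought to 60% sucrose by weight, and 6 μL will be frozen rapidly between slides. Images will be taken every two minutes for 50 minutes at −8 °C.

We will plot G, the mean size of the ten largest crystals per field, against time. Final log G will undergo two-way analysis of variance, testing the additive-by-platelet interaction. Cell-dependent inhibition requires a treated-to-untreated size ratio with platelets clearly below both one and the cell-free ratio.

This effect has little precedent and may not occur with platelets. Inactivity at the working density will weigh strongly against the mechanism. Slower growth will be reported as a possible contributor to recovery, without claiming causation.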